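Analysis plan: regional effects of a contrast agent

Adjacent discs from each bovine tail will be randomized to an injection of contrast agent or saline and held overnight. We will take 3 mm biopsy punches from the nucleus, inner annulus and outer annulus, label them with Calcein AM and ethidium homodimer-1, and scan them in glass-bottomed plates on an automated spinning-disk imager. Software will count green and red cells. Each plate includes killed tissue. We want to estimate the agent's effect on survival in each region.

Every plate will also carry freshly dissected punches from all three regions. Software cannot count unstained cells, and calcein can leave living outer annulus cells dark while ethidium labels dead ones. Both arms could therefore read near zero, concealing any harm. Pairing cannot correct this, and killed wells would still look normal.

All punches will first receive Collagenase P at 1 mg/mL in serum-free, high-glucose DMEM (1 hour, 37°C). Labeling will follow in serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 (1 hour, 37°C, dark). After two washes, scanning will begin immediately, with exposures and thresholds locked using fresh and killed wells.

Viability is defined as 100 × green/(green + red) across at least three fields clear of punch damage. A plate passes only if each fresh region exceeds approximately 85% and killed tissue approaches zero. Passing plates will supply within-tail treatment differences for each region.

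Evidence that digestion retains dead cells is limited, so we will compare red counts between digested and undigested killed punches.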